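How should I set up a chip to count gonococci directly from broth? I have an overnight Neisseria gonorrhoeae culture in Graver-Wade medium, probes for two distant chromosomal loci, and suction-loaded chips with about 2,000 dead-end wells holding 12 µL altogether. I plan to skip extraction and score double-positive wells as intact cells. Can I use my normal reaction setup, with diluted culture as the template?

Keep the culture out of the master mix tube. PCR reagents can lyse gonococci, scattering their DNA among wells so that you lose cells from the count. Adding cells last and hurrying only shortens that exposure.

First load 2.5 µL of cells in fresh medium, about 250 colony-forming units, partly filling the wells. Next load 8 µL of cell-free mix containing 5 µL of 2x master mix. Seal immediately with oil. Any cell that now bursts leaves both targets in one well. The gain over very rapid premixing is not established, so run a premixed chip alongside.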